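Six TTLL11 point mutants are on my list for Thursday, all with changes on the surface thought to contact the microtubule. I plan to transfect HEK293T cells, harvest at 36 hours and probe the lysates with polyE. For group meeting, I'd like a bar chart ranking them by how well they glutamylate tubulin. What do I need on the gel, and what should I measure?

The ranking depends mostly on which bands I count. With TTLL11 in these cells, polyE picks up an unidentified species between α- and β-tubulin. The binding mutants I594W and R601E keep it despite a marked loss of tubulin glutamylation. If any of my six behave likewise, one broad rectangle could promote a poor enzyme up the chart. So could mistaking that species for β.

That means ordering antibodies to both subunits and using them to place my boxes. I'll separate the samples on a pH 9, low-bis 10% gel for 80 minutes at 150 V.

I also need four reference lanes, namely empty vector, wild type, dead E441G and I594W, with enzyme levels comparable to those of my mutants. I594W is my check on the assignments. Its α and β signals should dim, perhaps incompletely, while the species between them stays. If I can see only two bands, both must dim before I trust them, since the third could be hiding in either.

I'll record the three intensities in separate columns and rank the mutants on loading-corrected α plus β.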